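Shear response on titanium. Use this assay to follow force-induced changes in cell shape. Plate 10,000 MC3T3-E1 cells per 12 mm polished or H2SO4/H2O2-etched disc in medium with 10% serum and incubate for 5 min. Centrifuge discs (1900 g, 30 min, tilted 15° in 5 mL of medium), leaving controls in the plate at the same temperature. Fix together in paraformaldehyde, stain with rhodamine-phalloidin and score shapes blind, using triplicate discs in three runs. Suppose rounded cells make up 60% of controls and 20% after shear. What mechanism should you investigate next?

I notice that these cells get only five minutes to attach, so many will be barely anchored when spun. Taking a buoyant mass of roughly 0.1 ng, I estimate 2 nN per cell at 1900 g, with at least about 0.5 nN along the tilted surface. That can plausibly dislodge newly attached cells, especially round ones with little contact area.

Would the loss cancel against controls? Both groups experience staining washes, but control cells get another 30 undisturbed minutes to settle and grip, while cells shed during transfer or spinning vanish from the count. Starting with 60 round and 40 spread cells, removing 50 round ones gives exactly 20% rounded without any cell changing shape. Losing half the cells is entirely plausible after such brief attachment.

I would therefore investigate selective detachment before mechanotransduction. I would count absolute numbers of round and spread cells across whole discs for each finish, recover cells from the tubes, and include controls transferred into 5 mL without spinning. I expect fewer cells after centrifugation, mostly through loss of round ones. More spread cells per disc, or the same cells seen spreading more than controls in before-and-after images, would support a real shape response.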